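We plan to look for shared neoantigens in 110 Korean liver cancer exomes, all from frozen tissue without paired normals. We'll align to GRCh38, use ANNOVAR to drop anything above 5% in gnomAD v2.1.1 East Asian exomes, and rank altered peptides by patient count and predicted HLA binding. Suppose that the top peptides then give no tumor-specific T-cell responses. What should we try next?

Many people would blame fixation artifacts for the false targets, but your tissue is frozen.

I would look at how a variant qualifies, which is by failing to appear as common in one reference. Such a test gives the same answer for something that is rare and something that was never recorded. A large reference makes its listed frequencies precise, but that says nothing about its omissions.

On GRCh38, your release has no entry for some alleles that most East Asians carry, probably through a mixture of coordinate conversion losses and differences in calling, coverage and quality control. Ranking by patient count will send these straight to the top. You could be testing ordinary self peptides, and then concluding that these cancers share no useful targets.

Before ordering more peptides, rebuild the list. Normalize the calls and annotate them with current ancestry-matched frequencies, keeping a missing value distinct from zero. Remove anything over 5% in any of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a Korean panel. The release matters even for coding variants at this cutoff: moving to v4.0 exomes alone can remove about a quarter more. Check the most widely shared survivors against a second Korean resource, and flag any candidate for which more than half the carriers have an allele fraction of 40–60%. Then seek normal tissue from carriers to confirm that the finalists are somatic.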